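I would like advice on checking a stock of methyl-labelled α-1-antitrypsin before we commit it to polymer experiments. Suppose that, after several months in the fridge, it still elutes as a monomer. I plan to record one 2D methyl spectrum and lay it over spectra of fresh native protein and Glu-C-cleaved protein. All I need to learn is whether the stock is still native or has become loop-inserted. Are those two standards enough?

They are enough. A Glu-C standard causes trouble when someone interprets fine differences between polymer and cleaved monomer. Its P5–P4 cut displaces two groups of methyl peaks near the bottom of sheet A by a few tenths of a ppm at most, and that kind of work calls for a chymotrypsin-cleaved standard.

You are asking only which of two folds is present. Loop insertion produces large changes throughout the spectrum, and a small local mismatch cannot hide them. Making a chymotrypsin standard would sacrifice labelled protein as covalent complex and give you the same answer.

Put the stock and both standards into the same buffer, and record them at one temperature, low enough that native protein will not polymerise during acquisition. Compare the overall patterns, using well-resolved peaks from across the molecule. Agreement with the fresh sample means native protein, agreement with the cleaved sample means loop insertion, and two sets of peaks mean a mixture. Use your Glu-C standard, and release the stock if it shows the native pattern alone.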